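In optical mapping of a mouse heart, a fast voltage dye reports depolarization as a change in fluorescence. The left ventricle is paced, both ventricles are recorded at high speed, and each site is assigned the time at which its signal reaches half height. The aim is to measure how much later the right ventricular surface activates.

Model a right ventricular signal as F(t) = aW(t) + bS(t), where the wall's fast upstroke W and a later, slower component S, probably septal, each rise from zero to one. For b < a, before S begins, half height requires W = 1/2 + b/(2a). The crossing therefore comes late, in practice by roughly 2 ms. The derivative, aW′ + bS′, peaks nearer the wall's activation because S′ is small. So inspect upstrokes for two phases and retime at the first derivative peak. Expect about half the error to remain, and confirm small lags electrically.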